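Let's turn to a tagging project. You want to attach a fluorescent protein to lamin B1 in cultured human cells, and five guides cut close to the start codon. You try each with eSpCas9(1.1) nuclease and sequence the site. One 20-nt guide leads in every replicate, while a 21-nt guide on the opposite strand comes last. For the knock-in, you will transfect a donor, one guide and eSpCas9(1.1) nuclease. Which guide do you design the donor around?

A nuclease score tells you how well a guide gets that particular enzyme to break both DNA strands, which takes both the HNH and RuvC domains. Remember that whenever the enzyme changes between the test and the real experiment. A D10A pair uses only HNH and gives each guide a partner, so a feeble nuclease guide can turn out to be very useful. If we were planning paired nicks, I would tell you to keep that 21-mer and compare pairs with the nickase itself.

Now look at what goes into our knock-in transfection. It contains one guide and the very nuclease we tested. We need a double-strand break from that enzyme, and we already know which guide delivers it best near the insertion site.

So take the leader. Check its predicted off-targets, and design the donor so that the repaired allele cannot be cut again. Then transfect, collect fluorescent cells, and sequence both junctions. The guide that came last can stay in the freezer.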